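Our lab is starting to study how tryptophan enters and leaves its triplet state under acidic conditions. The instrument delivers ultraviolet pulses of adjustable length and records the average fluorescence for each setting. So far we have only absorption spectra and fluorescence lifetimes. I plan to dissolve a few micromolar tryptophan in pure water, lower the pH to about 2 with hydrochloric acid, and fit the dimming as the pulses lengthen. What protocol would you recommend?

The most important change is to include 40 mM HEPES before you adjust the pH. With water and acid alone, expect an increase in emission from around half a microsecond to ten microseconds, which can overwhelm the dimming you hope to fit. Excitation probably drives molecules into a brighter, deprotonated form. HEPES seems to hasten their return, even at a pH where you would never normally choose it. Tris at 40 mM also works, though the evidence covers only lower irradiances.

Begin by testing several buffer concentrations from 0 to 40 mM under your strongest illumination. Proceed once the increase is gone and extra buffer no longer alters the curve.

Next, measure 2–10 µM tryptophan at 290 nm, with a duty cycle near 1% and irradiances spanning roughly 5–90 kW/cm². Include an oxygen-free sample.

Finally, fit all curves with triplet, radical and slower dark-state terms. The triplet's amplitude multiplied by its relaxation rate gives its build-up rate, and the remainder of the relaxation rate is its decay rate. Use your acidic fluorescence lifetime when converting build-up to intersystem crossing.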